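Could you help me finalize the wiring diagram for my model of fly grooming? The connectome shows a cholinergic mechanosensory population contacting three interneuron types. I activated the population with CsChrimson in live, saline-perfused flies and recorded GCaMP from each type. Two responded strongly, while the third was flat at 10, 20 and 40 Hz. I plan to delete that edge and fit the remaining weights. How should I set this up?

Retest the third type with inhibition blocked before you delete its edge. An intact brain can suppress one target's entire calcium response while its neighbors respond well, and your model would turn that suppression into missing wiring.

Bathe the brain for 15 minutes in 150 µM picrotoxin plus 50 µM CGP54626, which together block GABA-A, GABA-B and glutamate-gated chloride receptors. Keep the drugs present and repeat your 40 Hz stimulation while imaging dendrites at the contact site. These doses rest on one connection, so also try the mixture with 300 µM picrotoxin.

Even unconnected cells become spontaneously active in this bath. Treat no-retinal flies identically and accept only light-locked responses. Compare per-fly integrated ΔF/F in 10-20 flies per group, using Mann-Whitney tests with Holm correction.

If a response emerges only in experimental flies, keep the edge as a suppressed, possibly indirect pathway and report both conditions. Fit weights to the saline data, since drug-treated amplitudes are not comparable. If silence persists, mark the edge unresolved and fit the model with and without it.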